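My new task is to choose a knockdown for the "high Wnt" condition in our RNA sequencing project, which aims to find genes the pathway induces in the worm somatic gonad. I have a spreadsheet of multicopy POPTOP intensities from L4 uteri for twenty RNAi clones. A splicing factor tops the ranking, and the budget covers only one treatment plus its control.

Everything downstream depends on whether "high Wnt" is true. Uterine POPTOP at L4 can climb when nuclear POP-1 builds up, and removing the activator LIT-1 lifts it about two- to threefold. If I simply take the brightest clone, I could sequence animals with weakened signaling and interpret the target list backward.

That behavior hasn't been consistent across labs. I'll check ours by giving a temperature-sensitive lit-1 strain and matched controls one warm day before imaging, then comparing background-subtracted intensities.

Most of my effort should go into localization and fate for the leading clones. I'll quantify nuclear GFP::POP-1 in the uterus, since a whole-worm blot could hide a local change. I'll also count seam cells, starting RNAi in mothers and weakening it for essential genes.

If POP-1 accumulates and counts drop below 16 per side, signaling may be reduced, and I'll reject that clone. Extra seam cells without POP-1 accumulation would be more encouraging, although the seam speaks only indirectly for the gonad. If no candidate has independent support, sequencing waits.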